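When does less of a marker mean more activity? Cells make the protein marker LC3-II during autophagy, their recycling process, and destroy it by the same route. Where recycling is already brisk, a stimulating drug can hasten destruction more than formation, and the marker falls.

Something comparable affects cytochrome c, which escapes from injured mitochondria into the cytosol. Microglia exposed to amyloid beta probably pass it onward in shed vesicles, so a line that releases plenty may show little. In each case, an unmeasured outflow appears to spoil the estimate of inflow.

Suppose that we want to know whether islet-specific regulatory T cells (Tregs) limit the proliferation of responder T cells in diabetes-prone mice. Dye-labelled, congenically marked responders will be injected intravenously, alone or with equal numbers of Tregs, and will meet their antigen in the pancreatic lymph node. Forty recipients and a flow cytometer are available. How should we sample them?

The site of production is open, and the treatment might alter outflow. Whatever slows outflow enlarges a pool without any extra input. Here responders are the marker, the node is the cytosol, and emigration replaces destruction or export. Unlike degraded LC3-II, emigrants remain available for counting.

Evidence from one model, viral encephalitis, suggests that antigen-specific Tregs delay the exit of divided responders besides curbing division. If that holds here, one early pancreatic node could show more responders and greater dye dilution, making protective cells seem harmful.

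Begin with a responder-only pilot to locate early division, arrival in the spleen and the decline in node counts. Across that window, harvest at least three to five mice per group on consecutive days. Obtain absolute responder counts and dye profiles from the pancreatic node, a non-draining node, spleen and pancreas, and stain with Annexin V for apoptosis. Read extra divided cells in the draining node, with fewer elsewhere, as probable retention. Infer reduced proliferation when dilution is less, counts are lower across sites and apoptosis is unchanged.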